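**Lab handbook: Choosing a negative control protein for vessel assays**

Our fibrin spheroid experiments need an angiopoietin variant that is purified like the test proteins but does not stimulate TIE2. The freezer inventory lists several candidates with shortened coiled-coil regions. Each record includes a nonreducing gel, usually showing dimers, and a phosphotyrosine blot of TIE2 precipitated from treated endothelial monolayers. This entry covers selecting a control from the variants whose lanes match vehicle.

Measure phosphorylated relative to total TIE2 at cell-cell junctions before approving any candidate. A poorly oligomerized variant may activate a small junctional pool that disappears in a lysate average. Using it as your baseline could understate every test protein's effect.

1. Grow TIE2-expressing cells to confluence on coverslips, because the readout requires contacts.
2. Treat for one hour, titrating from a few hundred ng/mL and covering your working dose. Include vehicle for baseline, angiopoietin-1 for activation and angiopoietin-2 for recruitment with little activation.
3. Fix and stain for total TIE2, phospho-Tyr992 TIE2 and nuclei. Keep exposures identical and unsaturated so intensities are comparable.
4. Outline several hundred random junctions per condition with the phospho channel hidden, to avoid favoring bright spots.
5. Subtract each channel's background and divide phospho by total, since receptor accumulation alone can brighten a border.
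6. Run at least three independent experiments, which are your replicates. Reject variants that consistently exceed vehicle, and approve a negative one only if the controls worked.

This readout rests on few ligands in TIE2-overexpressing cells, so also check your choice against vehicle in spheroids.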